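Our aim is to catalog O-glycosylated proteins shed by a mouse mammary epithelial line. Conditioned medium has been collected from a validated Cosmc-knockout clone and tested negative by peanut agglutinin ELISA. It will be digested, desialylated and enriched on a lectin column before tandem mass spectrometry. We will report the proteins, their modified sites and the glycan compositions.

We will enrich with Jacalin, which captures Tn and core 1, and search Ser/Thr for variable HexNAc (+203.0794 Da) together with Hex1HexNAc1 (+365.1322 Da). Losing the Cosmc chaperone can leave a little core 1 that the ELISA misses, and VVA enrichment or a Tn-only search could hide it. Because not all groups observe this, we will check our spectra for 162.0528 Da shifts and m/z 366.140. Any experiment demanding no core 1 will instead use a knockout of the synthase, C1galt1, with its products verified.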